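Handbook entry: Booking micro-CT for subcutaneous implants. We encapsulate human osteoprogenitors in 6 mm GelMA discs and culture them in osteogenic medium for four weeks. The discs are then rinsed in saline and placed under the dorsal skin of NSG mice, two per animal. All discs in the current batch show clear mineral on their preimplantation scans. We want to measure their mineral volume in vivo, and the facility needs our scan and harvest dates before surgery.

The mineral on these scans forms under culture conditions that end at implantation. Without an osteoinductive factor, it can disappear instead of growing.

1. Scan at weeks 1, 2 and 3, while mineral should remain visible.
2. Harvest by week 3, because little or none may remain from about week 5.
3. If you need later dates, add BMP-2 at implantation, because it induces lasting bone.
4. Scan a few pilot mice weekly through week 5 before committing the batch, because the evidence for this timing is thin.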